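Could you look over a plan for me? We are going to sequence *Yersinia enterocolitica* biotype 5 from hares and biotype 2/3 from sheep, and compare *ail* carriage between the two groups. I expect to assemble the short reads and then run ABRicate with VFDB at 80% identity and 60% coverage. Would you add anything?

I would change how you call *ail*. Those settings, with one VFDB version, leave it undetected across whole collections of carriers in both your groups, although other virulence genes come through.

Run Bakta 1.10.1 on all the assemblies, then extract *ail* with a script. This retrieves carriers that ABRicate overlooks. To drop that step later, first show that your unmodified screen finds the gene in independently confirmed carriers from both groups' lineages, and not in a non-carrier. For this comparison, use the annotation calls and state your software and database versions.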